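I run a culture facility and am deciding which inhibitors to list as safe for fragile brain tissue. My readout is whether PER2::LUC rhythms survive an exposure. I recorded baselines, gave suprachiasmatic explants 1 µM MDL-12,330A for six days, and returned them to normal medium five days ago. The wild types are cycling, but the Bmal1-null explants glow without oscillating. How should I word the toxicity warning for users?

A warning written today could label recoverable tissue as poisoned. After days in this inhibitor, Bmal1-null explants usually remain arrhythmic through one medium change and resume after the next. Your wild types cannot vouch for them, because those cells have their own clocks, whereas mutant rhythms depend on coupling.

Lift each insert into a new dish with 1.2 mL of warm, drug-free medium containing 0.1 mM luciferin. Seal it and record at 36 °C for at least a week. Handle wild-type and vehicle controls identically, and postpone viability challenges until afterward.

Subtract drift, look for repeated peaks, and compare their spacing with each explant's baseline. Irregular intervals averaging roughly 18 hours are normal for these mutants. Tally recovery separately for the two washouts.

This behavior is only sparsely documented, and nobody knows whether it reflects leftover drug or a need for fresh medium. In your next batch, transfer some mutants into fresh inhibitor each time to see whether handling alone restarts them. Base your advice to users on the completed recordings.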